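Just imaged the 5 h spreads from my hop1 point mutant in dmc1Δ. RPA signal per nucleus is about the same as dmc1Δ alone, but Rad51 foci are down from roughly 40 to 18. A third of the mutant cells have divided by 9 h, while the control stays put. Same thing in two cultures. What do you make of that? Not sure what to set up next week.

My best bet is weakened Hop1 signalling to Mek1, which would let Rad51 repair breaks from the sister and loosen the arrest. Fewer breaks, common in hop1 mutants, could also explain both changes. Third, cells may be dividing with unrepaired breaks. Unchanged RPA could mean longer resection at the remaining breaks or poorer Rad51 loading, but first check that large clumps in DAPI-poor regions aren't carrying the signal. These can form without resection, so if your mutant has them, score them separately from chromosomal foci and tracks.

Next week, run dmc1Δ and the double mutant, sampling at 0, 3, 4, 5, 7 and 9 h for spreads, DAPI, a hotspot Southern and westerns. Blot for Hop1 to check stability and phospho-H3 T11 for Mek1 activity. Breaks that appear and then vanish suggest repair, while consistently weak bands suggest fewer breaks. Lengthening smears with fragmented nuclei point to division without repair.

Start three crosses now, with matched HOP1 controls. A sae2Δ or rad50S background measures break formation without turnover, and shows how much RPA staining arises without resection. In dmc1Δ rad54Δ, restored foci and arrest would implicate Rad51-mediated repair. Finally, dmc1Δ ndt80Δ shows whether foci fall simply because cells leave prophase.

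If you can manage only one, choose sae2Δ, since fewer breaks would also lower Mek1 activity.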